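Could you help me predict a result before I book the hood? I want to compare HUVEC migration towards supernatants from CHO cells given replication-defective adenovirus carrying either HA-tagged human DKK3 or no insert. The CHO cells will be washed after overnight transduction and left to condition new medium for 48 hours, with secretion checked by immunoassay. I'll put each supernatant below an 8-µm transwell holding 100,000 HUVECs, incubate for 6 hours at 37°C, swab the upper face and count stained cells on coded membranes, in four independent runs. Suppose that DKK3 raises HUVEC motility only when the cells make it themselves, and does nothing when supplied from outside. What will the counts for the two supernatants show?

The one route by which your HUVECs could make extra DKK3 themselves is adenovirus carried over in the supernatant. CHO cells take up standard adenoviral vectors poorly, so you may need a high dose, and some particles will survive the wash and return to the medium.

To change your counts, though, that residue would have to transduce a substantial share of 100,000 HUVECs and alter their movement within six hours. The vector cannot multiply in CHO cells, washing removes most of it, and what remains must diffuse up to the membrane. Entry, nuclear delivery and expression then take several hours, with protein mostly accumulating over the following day. A few cells might be starting to express DKK3 when you fix them, which is too little and too late to matter.

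You should therefore see about the same number of migrated cells with both supernatants, with a ratio near one, even though the immunoassay confirms DKK3 secretion. Both may attract cells through serum or factors released by CHO cells, but that background is shared. To detect the effect you are supposing, transduce the HUVECs directly and assay them 24 to 48 hours later.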